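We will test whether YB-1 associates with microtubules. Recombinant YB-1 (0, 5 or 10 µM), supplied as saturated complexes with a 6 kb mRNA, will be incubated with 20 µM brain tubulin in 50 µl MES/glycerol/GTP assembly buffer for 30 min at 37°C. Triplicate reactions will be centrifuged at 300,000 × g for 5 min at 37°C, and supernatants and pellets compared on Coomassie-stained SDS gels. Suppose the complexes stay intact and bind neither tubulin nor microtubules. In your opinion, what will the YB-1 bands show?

Co-sedimentation reports binding only if the partner stays in solution without microtubules. Here YB-1 is part of a very large particle. A 6 kb mRNA weighs about 2 MDa, and saturation adds roughly 200 copies of a 36 kDa protein, giving around 9 MDa, or twice the mass of a ribosome.

Even without aggregation, such a complex should sediment at very roughly 60 to 100 S. At 300,000 × g, that means about 5 to 9 mm in five minutes in water, perhaps half as far in glycerol buffer. A 50 µl sample is only a few millimetres deep.

Much or most of the YB-1 should therefore appear in the pellet despite binding nothing, with a stronger band at 10 µM than at 5 µM and none at zero. This would look just like microtubule association.

Spin the complexes without tubulin at both concentrations, and find a gentler condition, starting near 20,000 × g, that pellets microtubules while leaving the complexes in the supernatant. Only pelleting above that control would indicate binding.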